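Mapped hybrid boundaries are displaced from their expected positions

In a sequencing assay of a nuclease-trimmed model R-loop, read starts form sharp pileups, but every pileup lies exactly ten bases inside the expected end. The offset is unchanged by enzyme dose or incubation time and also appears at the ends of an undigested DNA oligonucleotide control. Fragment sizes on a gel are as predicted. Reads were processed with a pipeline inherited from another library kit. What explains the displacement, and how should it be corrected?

The inherited pipeline is almost certainly clipping ten bases from the start of each read, as some kits require to remove a synthetic tail or UMI. The same offset in undigested DNA, together with correct fragment sizes, rules out nuclease overtrimming.

1. Compare raw control reads with the oligonucleotide sequence. They should begin at its true end.
2. Remove any fixed clipping, such as cutadapt -u 10, Trimmomatic HEADCROP:10, Trim Galore --clip_R1 10 or unnecessary UMI extraction. Check both mates and retain adapter trimming.
3. If the bases survive preprocessing, inspect the alignments for soft clipping and downstream scripts for a coordinate shift.
4. Reprocess from raw reads and confirm that the control maps with zero offset.

If the FASTQ files already lack those bases, ask the facility to check its demultiplexing settings. New libraries should be unnecessary.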